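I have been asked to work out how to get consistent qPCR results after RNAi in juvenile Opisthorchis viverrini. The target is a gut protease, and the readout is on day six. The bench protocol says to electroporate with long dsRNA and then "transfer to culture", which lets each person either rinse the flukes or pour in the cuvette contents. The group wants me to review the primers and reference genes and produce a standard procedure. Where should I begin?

First I must fix how much dsRNA stays with the flukes after the pulse. Anyone who pours in the cuvette is also soaking them, and anyone who rinses is not. In newly transformed Schistosoma mansoni that distinction is large: pulsing and washing barely touches gut transcripts, while soaking alone removes over three quarters, presumably by way of feeding. New primers would not cure a difference like that.

I cannot assume that Opisthorchis does the same, especially as even the schistosome results vary from lab to lab. I will divide at least two batches among pulse with rinse, pulse with dsRNA retained, and soak alone. Each gets an irrelevant-dsRNA control. For both groups kept in dsRNA, I will borrow 30 µg/ml for six days as a starting point, in our normal medium. One person will handle everything, with the same primers and reference genes throughout.

If soaking gives enough knockdown and is as strong as pulsing, it becomes our procedure. Otherwise I will take the best pulsed treatment and specify its transfer step exactly.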